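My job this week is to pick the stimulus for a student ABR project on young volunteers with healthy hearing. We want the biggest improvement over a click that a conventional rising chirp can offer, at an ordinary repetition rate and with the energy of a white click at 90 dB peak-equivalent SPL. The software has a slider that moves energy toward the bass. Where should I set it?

Bass looks attractive, since low-frequency responses need the most synchronizing. But at this level, pink and white chirps both add roughly 40% to the lowest band over their matched clicks, and pink also loses up to a third at the base. Intense lows probably excite the base out of step with the highs. White largely preserves the upper bands and gains more, even for wave V. I will record a click of the same spectrum and energy for comparison, since shifted click responses cannot show losses, and leave the slider flat.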